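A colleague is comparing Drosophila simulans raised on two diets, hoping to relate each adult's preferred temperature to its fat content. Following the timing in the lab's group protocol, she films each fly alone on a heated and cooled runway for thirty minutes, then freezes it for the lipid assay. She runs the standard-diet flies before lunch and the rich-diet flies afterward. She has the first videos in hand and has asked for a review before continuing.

Records like these arise when a waiting time meant for groups is carried over to individuals. A lone D. melanogaster settles in about three minutes, and its position then gives much the same answer as it would at 10–20 minutes. Half-hour trials fill the day, and because preference rises during the light period, her afternoon diet could appear to prefer warmth even if food has no effect. I recommend these steps.

1. Prepare an 18–30°C gradient on an aluminum runway about 30 by 2.5 cm, coating the walls and ceiling with Fluon. Let it equilibrate for about ten minutes under steady light, with the room near 25°C and 50–65% humidity.
2. Verify the timing in simulans, since the supporting evidence is limited and comes from one laboratory. Compare 3, 10 and 20 minutes, starting with about a dozen flies per duration at matched times of day. Extend the trial only if the drift matters beside the expected diet effect. Watch for sluggish flies stranded at the cold end.
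3. If the timing holds, introduce one fly, leave it undisturbed for three minutes, and measure the temperature once where it sits. No video is required. Check any infrared thermometer against a contact probe, because bare metal and plastic lids distort its readings.
4. Retrieve the fly, label it for the lipid assay, and recheck the gradient.
5. Alternate diets within a fixed two-hour window in the flies' mid-afternoon. Capacity equals window length divided by trial plus handling time, so 120 minutes at four to five minutes each allows 24–30 flies. Add days or runways for more.
6. Using spare flies, look for the expected patterns: warmer choices later in the day, cooler choices after being kept in darkness, and similar individual choices on consecutive days.

Her group assays should keep their existing duration.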